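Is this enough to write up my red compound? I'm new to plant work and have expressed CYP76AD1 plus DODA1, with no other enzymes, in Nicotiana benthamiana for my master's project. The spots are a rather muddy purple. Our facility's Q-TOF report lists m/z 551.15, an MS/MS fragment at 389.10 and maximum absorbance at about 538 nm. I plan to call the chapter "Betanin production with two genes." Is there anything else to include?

Hold off on that title, because you have more likely made gomphrenin I. Your enzymes get as far as betanidin, and the plant adds the glucose, apparently mainly at position 6. Betanin has it at position 5. Every value in your report fits either molecule, including the fragment.

Ask the facility for a retention time comparison with both compounds. Gomphrenin I can be purified from globe amaranth (Gomphrena globosa) flowers, and beetroot extract shows where betanin and isobetanin run. A sensible starting method is C18 with acetonitrile rising from 2% to 22% in 0.1% aqueous formic acid across 20 minutes. Once the references separate, have them spike your extract with one at a time. Your peak should simply grow with the right one, while the wrong one adds a peak elsewhere.

Do run this before changing the name, since the literature is thin and the responsible plant enzyme is unknown. If your project requires betanin, co-infiltrate a betanidin or cyclo-DOPA 5-O-glucosyltransferase. That should also give you stronger color and a useful control.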